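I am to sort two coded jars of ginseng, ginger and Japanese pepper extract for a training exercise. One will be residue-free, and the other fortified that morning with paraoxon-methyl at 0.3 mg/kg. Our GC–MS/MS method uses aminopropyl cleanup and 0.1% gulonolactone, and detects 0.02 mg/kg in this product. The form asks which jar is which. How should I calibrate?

Breakdown in storage is the obvious worry, but the spike will be only hours old.

More interesting is that our usual standards are clean and these samples aren't. Material accompanying a target can weaken its response while the standards go untouched. Similarly, the enzyme mix USER II cuts DNA adapters well in buffer but poorly in a finished ligation, probably because of something carried over. In herbal extract, paraoxon-methyl and fenchlorphos oxon can read about half against solvent standards, instead of high, even with gulonolactone in both. The protectant, helpful to other analytes, may be partly responsible.

But I am reporting no concentration. Half of 0.3 mg/kg is still far above detection, and the blank stays blank. I'll use ordinary solvent standards, confirm retention time and ion ratio, and name the jar with the peak.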